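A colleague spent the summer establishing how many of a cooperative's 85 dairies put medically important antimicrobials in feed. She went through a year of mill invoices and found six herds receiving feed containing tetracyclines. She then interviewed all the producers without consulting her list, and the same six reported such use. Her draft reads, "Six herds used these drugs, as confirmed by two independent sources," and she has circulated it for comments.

The work is careful, but "confirmed" goes too far. A producer who buys premix from the veterinarian for a week of calf illness generates no mill invoice, and may not recall it as medicated feed. That herd is negative in both sources, and their agreement stays perfect. As many herds could be missing as she has found, although the evidence is too thin to justify doubling her figure.

She should approach every practice serving the 85 dairies for sales records and prescriptions, including paper ones and those carried over from the previous year. Each prescription should be paired with a mill delivery or a veterinary sale, and listed separately as unfilled only if neither exists. Deliveries should be checked against prescriptions too. She should also call producers back about outbreak treatments given in feed or milk. Her count is then every herd with a purchase or reported use, with a note that purchase does not prove administration.

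Meanwhile, the draft should read, "At least six herds used these drugs in feed. Both sources may miss products supplied directly by veterinarians."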